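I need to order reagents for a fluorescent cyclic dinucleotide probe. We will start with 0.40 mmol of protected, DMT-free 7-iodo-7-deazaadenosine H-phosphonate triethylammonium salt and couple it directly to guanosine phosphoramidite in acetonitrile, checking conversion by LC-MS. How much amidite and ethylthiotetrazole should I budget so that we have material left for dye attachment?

Budget 0.52 mmol of amidite and no ethylthiotetrazole for this step. Used directly, your salt dissolves and couples poorly, even with that activator or extra pyridinium trifluoroacetate, leaving little to label. It needs an acid treatment despite being DMT-free.

Stir it for 10 minutes in 4.8 mL of dichloromethane with 4 mmol of water and about 3.6 mmol of dichloroacetic acid (6% in dichloromethane). Add about 7.2 mmol of pyridine, concentrate, and dry three times from anhydrous acetonitrile. The unwashed residue dissolves better and couples without added activator. Put dichloroacetic acid and pyridine on the order.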